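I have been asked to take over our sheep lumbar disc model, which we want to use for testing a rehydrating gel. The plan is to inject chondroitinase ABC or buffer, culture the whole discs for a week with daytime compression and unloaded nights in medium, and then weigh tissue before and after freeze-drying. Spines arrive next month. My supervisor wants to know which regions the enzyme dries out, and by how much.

Drier than what, though? The buffer discs will also spend a week in medium without their muscle and ligament. If their outer annulus takes up water, the enzyme discs could look dehydrated while sitting at the native level, and we would be trying to replace water they never lost. I need day 0 discs from the same sheep to see which group moves.

Evidence for this swelling is thin and differs between labs, and I cannot assume it applies to sheep. I will first compare fresh and buffer discs in a pilot, then use that to set the sample size.

1. I will randomize each spine's discs to day 0, buffer and enzyme, and choose an equivalence margin now. Day 0 discs get sampled at dissection. Washing can add water, so I will standardize it.

2. I will harvest both cultured groups in the morning, after equal recovery.

3. I will cut about 50 mg each of outer annulus, inner annulus and nucleus. Pooling could hide swelling confined to the rim.

4. I will weigh immediately, lyophilize to constant mass, and calculate water (%) = 100 × (wet − dry)/wet.

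5. For each region, I will estimate buffer minus day 0, enzyme minus day 0, and enzyme minus buffer, with sheep in the model and confidence intervals adjusted for multiple comparisons.

6. I will assay glycosaminoglycan in the dried tissue and medium. Hydration after free swelling can barely move despite heavy digestion, and an annulus gap need not mean local digestion.

I can write "dehydrated" only if enzyme tissue falls below day 0. If buffer tissue rises while the enzyme-minus-day-0 interval stays inside my margin, I will write that treated tissue lacked the culture-associated swelling, without claiming protection. If buffer rises and enzyme falls, I will report both contributions.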